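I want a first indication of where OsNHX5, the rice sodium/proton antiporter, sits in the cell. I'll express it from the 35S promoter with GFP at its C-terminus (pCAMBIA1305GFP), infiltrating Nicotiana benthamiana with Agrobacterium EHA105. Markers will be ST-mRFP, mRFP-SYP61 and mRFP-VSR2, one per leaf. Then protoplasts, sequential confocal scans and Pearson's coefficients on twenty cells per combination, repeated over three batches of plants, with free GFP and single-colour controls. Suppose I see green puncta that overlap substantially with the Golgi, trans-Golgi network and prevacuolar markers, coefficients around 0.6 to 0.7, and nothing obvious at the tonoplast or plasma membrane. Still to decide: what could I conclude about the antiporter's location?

The GFP sits on the antiporter's C-terminal tail, which in this family carries regulatory interactions, so I should consider whether the tag has misdirected the protein. To change my conclusion, it would have to send a protein that normally lives elsewhere into these particular compartments.

The pattern gives little reason to suspect that. A misfolded membrane protein is usually held in the ER, giving a network and a nuclear rim, or sent for degradation. Cleaved GFP would resemble my diffuse free GFP control. A tonoplast or plasma membrane protein caught in transit would usually show some signal at its destination, particularly under 35S. Instead I have discrete puncta, just where sequence would place a member of the endosomal NHX5/NHX6 class. The tag could impair ion transport without moving the protein, but I am only asking about location.

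Sequential scanning and single-colour controls make bleed-through unlikely. Coefficients of 0.6 to 0.7 across three batches indicate substantial, partial overlap with each marker. That is reasonable for a protein distributed along a trafficking route, especially as the Golgi and trans-Golgi network lie close together. The values are too similar to rank the compartments.

I can conclude that OsNHX5-GFP localises to the Golgi, trans-Golgi network and prevacuolar compartment in N. benthamiana cells, with no detectable accumulation at the tonoplast or plasma membrane. That is a sound first indication that OsNHX5 is an endosomal antiporter in rice.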